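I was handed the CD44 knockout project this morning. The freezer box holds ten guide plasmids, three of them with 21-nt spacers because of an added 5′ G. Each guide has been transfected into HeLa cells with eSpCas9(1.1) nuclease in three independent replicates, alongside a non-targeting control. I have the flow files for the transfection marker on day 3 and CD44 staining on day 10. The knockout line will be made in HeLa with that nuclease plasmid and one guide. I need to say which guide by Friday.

A quick ranking of files like these would wrongly discard useful guides if they were headed for D10A nickase pairs. The nuclease needs both HNH and RuvC to cut, whereas D10A uses only HNH, and a poor cutter, even one with an extended spacer, can work well beside a good partner. In that case I would screen the pairs themselves with the nickase.

So what will make our line? It will be eSpCas9(1.1) nuclease with one guide, in the cells already tested. The screen measures exactly the activity I need, and I can rank the guides as usual.

1. I will set the CD44-negative gate using the controls and apply it consistently. The non-targeting wells give me the background.
2. I will score each well as (day 10 CD44-negative fraction − background) / day 3 transfected fraction, so that a good transfection does not pass for a good guide.
3. I will average the three replicates and plot the individual scores. Where the gap between guides is no larger than the replicate scatter, I will call a tie.
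4. I will set the weak guides aside. The 21-nt guides compete on their scores like the rest. If one cuts poorly here, I should expect it to cut poorly when we make the line.
5. I will repeat the top two or three and sequence an amplicon across each cut site, checking that the loss of staining comes with disruptive indels.
6. I will take the best reproducible guide, settling any tie by predicted off-targets, and genotype the clones it produces.

On Friday I can name a leading guide and a backup from the existing files, with the repeat and sequencing to follow. Nothing in this job calls for a nickase experiment.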